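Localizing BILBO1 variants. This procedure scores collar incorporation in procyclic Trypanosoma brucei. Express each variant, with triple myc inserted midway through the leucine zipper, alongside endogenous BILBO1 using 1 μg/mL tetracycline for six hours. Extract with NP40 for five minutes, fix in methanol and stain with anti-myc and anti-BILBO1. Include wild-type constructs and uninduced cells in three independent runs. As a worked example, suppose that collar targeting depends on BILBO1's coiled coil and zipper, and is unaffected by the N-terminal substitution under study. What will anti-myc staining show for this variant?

Because the N-terminal substitution does not affect targeting, the variant would be expected to join the flagellar pocket collar, provided that its coiled coil and leucine zipper still work. The coiled coil forms antiparallel dimers, and the zipper links those dimers into filaments.

The position of the tag therefore matters. A small epitope at a tolerant terminus or in a flexible linker might leave assembly intact, but triple myc adds at least 30 residues, many of them acidic, to the middle of the zipper. A zipper needs a continuous helix with regularly spaced hydrophobic residues along one face. An insertion this large is very likely to break that surface, disabling an element required for targeting.

Endogenous BILBO1 might recruit a little tagged protein by pairing with its intact coiled coil. However, the mixed dimers would still carry a defective zipper and should incorporate poorly. Protein that remains soluble will be largely washed away by NP40 before fixation.

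The wild-type construct has the same insertion and should fail in the same way, which is the sign that the tag is responsible. Uninduced cells will establish background, while anti-BILBO1 should still reveal collars built from endogenous protein. Whole-cell staining, or an anti-myc blot of the soluble and cytoskeletal fractions, will distinguish failed incorporation from failed expression. To score the substitution, move the tag to a terminus and first confirm that the retagged wild type reaches the collar.

With the constructs as described, anti-myc will show little or no collar staining for this variant, even though the substitution itself leaves targeting intact.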